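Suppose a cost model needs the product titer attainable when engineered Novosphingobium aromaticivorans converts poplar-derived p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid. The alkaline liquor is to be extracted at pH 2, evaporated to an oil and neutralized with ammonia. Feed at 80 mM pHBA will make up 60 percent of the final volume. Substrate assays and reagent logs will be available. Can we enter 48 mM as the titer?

Let C be the feed's pHBA concentration and f its fraction of the final volume. Each pHBA gives at most one product molecule, so titer is T = YfC, where Y is molar yield. Entering 48 mM assumes Y = 1.

Now consider what accompanies the substrate. Neutralization adds ammonium for every acid present, so define r as moles of ammonia used divided by moles of pHBA assayed. Total ammonium supplied is then N = rfC + B, where B is the contribution of medium and pH control per final volume.

Pure pHBA has r = 1, giving 48 mM plus B. This oil can have r near 4, giving about 190 mM plus B, well past this organism's rough warning level of 100 mM.

The balance cannot predict Y. Concentrated oil-derived feed can convert poorly, but the cause may be ammonium or co-extracted organics. Measure Y at several dilutions and calculate T and N for each.

If no dilution gives an adequate T, try extracting at pH 5.5 and back-extracting into water. This brings r near 1, without an established gain in Y at equal C. Enter only a titer based on measured yield at the chosen strength.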